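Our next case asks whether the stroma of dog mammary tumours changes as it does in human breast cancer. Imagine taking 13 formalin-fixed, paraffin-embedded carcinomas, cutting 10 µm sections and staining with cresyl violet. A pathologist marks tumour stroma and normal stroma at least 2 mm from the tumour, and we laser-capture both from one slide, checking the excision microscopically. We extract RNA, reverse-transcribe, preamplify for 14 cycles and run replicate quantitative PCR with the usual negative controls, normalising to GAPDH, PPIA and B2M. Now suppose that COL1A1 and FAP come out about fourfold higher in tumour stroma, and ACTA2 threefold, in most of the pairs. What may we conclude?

Let's follow the RNA from the block to the ratio. Fixation fragments and modifies it, and much is lost during staining, extraction and reverse transcription. But each pair shares a block and slide, so with short amplicons those losses should be similar. Preamplification bias belongs mostly to each assay and also cancels within a pair. Normal stroma yields less RNA, but that should add scatter more readily than a consistent rise of nearly two cycles in three targets.

At capture, we could pick up cancer cells hidden within the 10 µm thickness. Where would their RNA go? It would add plenty of GAPDH, PPIA and B2M, but ordinarily little COL1A1 or FAP, so it would shrink our increases. To create them, a minor contaminant would have to express both genes far more strongly than fibroblasts do, which is unlikely in microscopically checked captures. ACTA2 is a little less secure, because myoepithelium, often prominent in canine mammary tumours, and vessel walls express it. Still, neither readily explains the accompanying COL1A1 and FAP, and immunostaining would locate the actin.

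At the last step, we divide by reference RNA from every captured cell. Glycolysis or infiltrating leukocytes could raise GAPDH or B2M in tumour stroma, again understating the change. To manufacture it, the combined references would have to fall three- to fourfold, which is implausible. The denominator does mean that we cannot separate a greater share of fibroblasts from more transcript per fibroblast, but either is a real stromal change.

We may conclude that in most of these carcinomas the stroma has higher relative COL1A1, FAP and ACTA2 expression than matched normal stroma, consistent with the activated, cancer-associated fibroblast response in human breast cancer. That supports a resemblance for these three markers, while similarity of the wider programme or its function remains to be tested.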